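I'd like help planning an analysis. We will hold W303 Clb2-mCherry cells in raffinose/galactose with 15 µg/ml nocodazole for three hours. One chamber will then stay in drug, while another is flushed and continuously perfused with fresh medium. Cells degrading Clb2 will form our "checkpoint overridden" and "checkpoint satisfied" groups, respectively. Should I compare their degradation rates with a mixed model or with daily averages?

Leftover drug is the usual concern, but flushing and continuous perfusion deal with that. My concern is that you assign a mechanism to each cell from the treatment it received. Removing an obstacle makes the proper route available without closing the improper one, so the treated group can contain both.

In your flushed chamber, reattachment takes up to an hour. Throughout that interval cells can still override the checkpoint, and washout may even encourage them, probably because the last few unattached kinetochores sustain only a fragile arrest. You would largely be comparing slipped cells with other slipped cells, and could wrongly conclude that the route makes no difference to degradation rate. Neither statistical method would reveal this.

Falling Clb2 after washout shows only that APC/C is active. Expect around 60% of your fully degrading "satisfied" cells to begin with Mad2 still on kinetochores. Add Mad2-GFP, start the movies in G1, and regroup cells by their Mad2 localization at the onset of sustained Clb2 decline. Put the cutoff at 1.1 times the highest G1 index, and list separately cells losing less than half their Clb2 within 90 minutes. Then fit the mixed model, with route and chamber treatment as predictors and day as a random effect, and repeat it at nearby cutoffs.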